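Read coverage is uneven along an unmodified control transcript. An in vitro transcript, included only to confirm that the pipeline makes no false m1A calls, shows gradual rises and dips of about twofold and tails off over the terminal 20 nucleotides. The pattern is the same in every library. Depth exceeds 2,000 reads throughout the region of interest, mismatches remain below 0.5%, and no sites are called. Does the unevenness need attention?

No, it needs no attention. Smooth twofold variation is normal and reflects sequence and structure biases in fragmentation, priming, ligation and PCR, which is why it repeats in every library. The decline over the last 20 nucleotides is also expected, because fewer recoverable fragments cover the end of a transcript.

With more than 2,000 reads across the region of interest, mismatches below 0.5% and no calls, the control has done its job. Record those figures and carry on with the analysis.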